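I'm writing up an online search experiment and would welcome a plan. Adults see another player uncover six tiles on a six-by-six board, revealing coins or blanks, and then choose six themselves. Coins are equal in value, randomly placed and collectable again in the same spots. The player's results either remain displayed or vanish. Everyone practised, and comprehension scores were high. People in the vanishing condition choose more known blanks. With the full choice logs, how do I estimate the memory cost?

Most people would begin by testing mean errors between conditions. However, hiding the display can make a minority reproduce all six choices, blanks included, despite practice and good comprehension. Averaging makes their accurate location recall look like forgetting.

Classify each participant first. Using only demonstrations containing a blank, label anyone who matches the entire set on at least half those trials a habitual copier, and check other cutoffs. Compare their prevalence across conditions, then describe the gap with and without them. If it largely disappears, lost locations are a poor explanation.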